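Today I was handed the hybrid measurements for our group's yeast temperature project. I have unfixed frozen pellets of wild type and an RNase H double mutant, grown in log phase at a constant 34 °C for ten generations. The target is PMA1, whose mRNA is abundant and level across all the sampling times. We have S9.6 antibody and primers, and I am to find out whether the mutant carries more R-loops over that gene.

A rushed answer would count everything S9.6 brings down as hybrid, so I need an RNase H-treated control for each sample.

Do the unfixed pellets matter? They would for a gene switched on minutes before harvest. DRIP can miss those hybrids despite a good positive control, probably because they decay during extraction, and I would then grow fresh cells for crosslinked ChIP of tagged RNase H1. But these cultures stayed at one temperature, and PMA1 was transcribed steadily throughout. There is no acute induction here, so ordinary DRIP fits.

I will extract the DNA gently, digest it with restriction enzymes that spare my amplicons, and treat half of each preparation with RNase H. After saving inputs, I will precipitate both halves with S9.6, wash, purify and run qPCR for PMA1 and an intergenic site.

Then I will compare percent input between strains across independent cultures. If the mutant reproducibly gives more RNase H-sensitive signal at PMA1, I will report that it has more hybrids there.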